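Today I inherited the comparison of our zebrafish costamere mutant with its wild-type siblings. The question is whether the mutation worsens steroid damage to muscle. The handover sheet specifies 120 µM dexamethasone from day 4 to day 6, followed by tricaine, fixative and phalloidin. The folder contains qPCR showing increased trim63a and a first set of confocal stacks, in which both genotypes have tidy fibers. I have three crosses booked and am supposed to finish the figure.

What catches my eye is that these fish went from a quiet dish straight into anesthetic. Larvae this age spend much of their time still, and a weakened fiber may stay attached until something pulls hard on it. Tidy muscle alongside raised trim63a therefore leaves the question open. I need a final hour of heat to get them swimming.

1. I will set up eight groups, crossing genotype, drug or vehicle, and heat or no heat. Each needs at least 20 larvae across three independent experiments. I must avoid warming them before dosing, which can be protective.
2. The conditions are not widely validated, so I will pilot them, aiming for mild damage in treated wild types and nearly intact vehicle controls. Deaths or heavy damage everywhere will mean shortening the challenge. If nothing tears, I will check fbxo32 and trim63a in unheated siblings before pushing harder.
3. On day 6, I will hold larvae at 39 °C for one hour without anesthetic, using equal volumes and a probe in the medium. Unheated groups will stay at 28.5 °C. I will compare swimming, because inactive mutants could seem protected.
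4. Afterward I will log deaths, add 0.2 mg/mL tricaine, and fix at once in 4% paraformaldehyde at 4 °C for at least 18 hours.
5. I will stain with phalloidin and have the samples coded. For each larva, I will count curled fibers that have pulled away from somite boundaries and left gaps.
6. I will sort larvae into 0, 1–6, and 7 or more detachments, then use a chi-square test, or an exact test for sparse counts.

Tearing in heated mutants given only vehicle would point to fragility independent of the steroid. Since the strain explanation is an inference and heat itself stresses proteins, my legend will say "susceptibility to detachment under heat challenge."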